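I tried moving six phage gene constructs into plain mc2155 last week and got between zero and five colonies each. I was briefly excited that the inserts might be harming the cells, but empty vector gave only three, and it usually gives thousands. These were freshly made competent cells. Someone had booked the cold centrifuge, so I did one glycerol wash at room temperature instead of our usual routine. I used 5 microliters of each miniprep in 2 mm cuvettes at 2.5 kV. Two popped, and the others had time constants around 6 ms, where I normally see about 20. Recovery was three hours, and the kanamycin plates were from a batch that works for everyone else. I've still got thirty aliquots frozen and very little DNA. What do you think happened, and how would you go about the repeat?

Your cells most likely carried over salt from the single wash. Arcing and 6 ms time constants mean the sample was too conductive, and the failed empty vector means this run says nothing about toxicity. Warm handling may have lowered competence too, and 5 µL of miniprep can add more salt.

Before spending any DNA, pulse one thawed aliquot alone, then the same volume of your 10% glycerol, using fresh cuvettes at 2.5 kV, 25 µF and 1,000 ohms. If glycerol gives about 20 ms and the cells read low, it's the cells. If both are low, check the resistance setting and remake the glycerol. If both are normal, suspect the DNA and use less, or drop dialyze it against water for 20 minutes.

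You may be able to rescue salty aliquots. Thaw several on ice, pool them, wash three times in ice-cold 10% glycerol, and resuspend in slightly less than the starting volume. A microcentrifuge in the cold room will do. Test with empty vector only, and hold your constructs until you get near your usual thousands.

I'd start a fresh culture today regardless, as that's the safer home for scarce DNA. Harvest at an OD600 of 0.8 to 1.0, chill on ice for about an hour, wash three or four times in ice-cold 10% glycerol, and concentrate as usual. If the rewashed cells test poorly, discard the old batch.

For the repeat, use about 50 to 100 ng of DNA in 1 to 2 µL, avoid bubbles, and wipe the chilled cuvette dry. Keep your three-hour recovery and the same plates, plating a tenth and then the pelleted remainder, with empty-vector and no-DNA controls. Allow three to five days at 37°C. Colony yield is a sensitive toxicity test if the inserts are expressed, as from a constitutive promoter or a Tet promoter with no TetR present. Look for a repeatable drop of roughly a hundredfold or more against an equal mass of empty vector, since even tolerated constructs can be tenfold down.

In the meantime, transform 0.5 µL of each miniprep into E. coli so DNA stops being limiting.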